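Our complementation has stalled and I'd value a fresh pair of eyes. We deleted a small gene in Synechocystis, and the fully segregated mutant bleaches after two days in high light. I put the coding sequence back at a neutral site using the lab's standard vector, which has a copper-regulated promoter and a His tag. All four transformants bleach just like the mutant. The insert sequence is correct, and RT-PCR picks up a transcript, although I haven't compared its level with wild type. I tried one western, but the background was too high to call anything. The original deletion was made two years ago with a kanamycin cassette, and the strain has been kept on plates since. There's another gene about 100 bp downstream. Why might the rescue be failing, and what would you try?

I'd first suspect that the kanamycin cassette is disturbing the downstream gene. At 100 bp away, it could share your gene's transcript or have its promoter inside the deleted region. Compare its expression by RT-qPCR in wild type, mutant and complemented cells, in normal light and after about an hour of high light. If it is reduced, supply it at the neutral site, both alone and together with your gene.

Next comes the construct, so measure your own transcript in the same samples. The copper promoter may fall well short of native expression in high light. If it is petE, standard BG-11 already partly induces it, and about 1 µM copper is worth trying. A His tag can also disable a small protein. An untagged copy under its native promoter addresses both problems, and I'd start building that now rather than repeat the western.

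The third possibility is a secondary mutation acquired during two years on plates, which all four transformants would inherit. Restoring the native locus with a different linked marker tests this, because continued bleaching would implicate the background. In that case, remake the mutant from frozen wild type, preferably with a markerless early stop, and freeze several segregated isolates immediately. Aim for codon 2, since a later stop leaves a peptide that might still work.

Match starting OD730 and culture depth in every comparison, since self-shading strongly affects bleaching.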